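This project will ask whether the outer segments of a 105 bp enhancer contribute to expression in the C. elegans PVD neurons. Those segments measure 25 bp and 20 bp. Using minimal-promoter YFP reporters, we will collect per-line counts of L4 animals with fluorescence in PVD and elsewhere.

Ordinarily, one deletes the segments and calls them dispensable if labeling persists, but this can overlook a requirement. The twk-16 enhancer retains faint, broadened expression without its flanks, yet loses all expression when they are substituted. To check for that here, we will supplement the deletion with exact-length substitutions of each segment and of both. Each will be compared with the intact reporter for PVD and off-target labeling separately. Should the two approaches conflict beyond variation among lines, subsequent mapping will use all 105 bp.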